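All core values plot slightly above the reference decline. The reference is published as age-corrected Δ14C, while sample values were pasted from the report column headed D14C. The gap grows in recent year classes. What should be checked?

Check first for a missing decay correction. D14C normally means 1000 × (Fm − 1), where Fm is fraction modern, so it is normalized for fractionation but not corrected for year of formation. For material formed after 1950, it exceeds age-corrected Δ14C by roughly 3‰ in 1970, 5‰ in 1990 and 8‰ in 2010, which fits your widening gap.

Confirm the definition in the report footnotes, since labs differ, then recalculate from Fm as Δ14C = 1000 × [Fm × exp((1950 − y)/8267) − 1]. Here y is the year the core formed, not the year of capture or measurement. Using the estimated hatch year is fine, because a five-year error moves the result by less than 1‰. Don't apply a second δ13C correction.

Try the formula on a few reference points too, if their Fm values are published, then replot your residuals against hatch year. If they center on zero with no trend, the problem is solved.

If a gap remains, the nursery water may differ from the reference site, which you can test with known-age juveniles or the edges of archived adult otoliths from the same water. Consider undercounting only after that. It also puts points above the decline, but usually affects the oldest fish most.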